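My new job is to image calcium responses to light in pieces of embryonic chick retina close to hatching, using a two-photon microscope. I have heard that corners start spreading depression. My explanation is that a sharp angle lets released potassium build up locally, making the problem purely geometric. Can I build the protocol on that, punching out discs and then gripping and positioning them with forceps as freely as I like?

Minor mechanical injury triggers spreading depression in bird retina, and a disc can be injured as easily as a square. Corners do tend to start waves in chick tissue, but that might reflect either their shape or the damage they take from cutting and handling. My potassium idea is only a guess, and rounding alone has not been shown to improve recordings. I cannot let it justify rough treatment, especially as a punch also makes a cut edge.

The experience I am borrowing comes from array recordings of dorsal retina in hatched chicks up to two weeks old. I should assume embryos are similarly fragile and check. A wave moving a few millimetres per minute could reach my imaging field from any edge and suppress the responses I am after.

I will therefore cut rounded, fold-free pieces 2–3 mm across, move them on a spoon, and trim forceps damage in the chamber. In the first sessions I will look for a travelling milky front and confirm repeatable flash responses before starting the full imaging series.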